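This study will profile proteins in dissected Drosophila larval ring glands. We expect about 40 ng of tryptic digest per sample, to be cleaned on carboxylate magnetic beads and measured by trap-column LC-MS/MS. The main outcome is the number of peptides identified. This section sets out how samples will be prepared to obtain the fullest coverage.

Plain bead clean-up loses identifications from nanogram Arabidopsis digests, whereas adding mixed-length polyethylene glycol (PEG) first outperforms even unprocessed digest. Whether fly material behaves likewise needs checking.

We will therefore clean 40 ng pooled aliquots containing 0, 0.01 or 0.1% PEG in 15 µL, using equal parts PEG 200, 400, 600, 3000, 4000 and 8000. Unprocessed digest will run alongside, with identical vial additives. We will adopt the lowest dose giving the full improvement in identifications and signal without broader peaks, or retain plain clean-up if neither helps.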